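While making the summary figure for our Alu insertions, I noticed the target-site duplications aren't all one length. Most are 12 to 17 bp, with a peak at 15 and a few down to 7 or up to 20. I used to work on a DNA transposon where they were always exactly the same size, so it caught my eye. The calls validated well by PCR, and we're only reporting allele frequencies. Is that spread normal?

Yes, that's normal. A range of 7 to 20 bp with a peak near 15 is just what you'd expect for Alu insertions.

Your DNA transposon's transposase cut the two target strands a fixed distance apart, so every duplication was the same size. Alus borrow the L1 machinery and insert by target-primed reverse transcription, in which the second strand is nicked at a variable distance from the first. That spacing sets the duplication length. Measurements can also shift by a few bases where the poly(A) tail meets an A-rich target site.

None of this affects your allele frequencies, and with good PCR validation there's no reason to filter out the short or long ones. Go ahead with the figure, where the distribution is nice supporting evidence of real retrotransposition.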